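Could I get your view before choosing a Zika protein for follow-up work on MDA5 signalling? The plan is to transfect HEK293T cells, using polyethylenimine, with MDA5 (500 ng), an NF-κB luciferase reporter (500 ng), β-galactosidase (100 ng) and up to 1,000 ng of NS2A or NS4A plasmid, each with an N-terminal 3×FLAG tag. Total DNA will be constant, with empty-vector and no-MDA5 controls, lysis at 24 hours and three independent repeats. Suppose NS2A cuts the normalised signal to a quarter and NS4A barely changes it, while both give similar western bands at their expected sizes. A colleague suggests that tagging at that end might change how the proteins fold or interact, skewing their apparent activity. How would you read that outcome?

The two constructs share a tag, delivery method and total DNA load, and give similar amounts of full-length protein. NS4A therefore shows that 3×FLAG itself, or simply expressing a small membrane protein at this level, is not enough to suppress the reporter.

A shared tag need not affect both proteins equally, however, and a correct band does not prove correct folding. The NS2A N-terminus is normally generated in the ER lumen, whereas NS4A begins with a cytosolic amphipathic region, so a charged extension could influence insertion of one or interactions of the other. To overturn the choice, tagging would have to create most of a fourfold inhibition by NS2A. Short tags more often preserve or weaken an activity than create one, and nothing in these results points to such a gain. The concern bears more on NS4A, where a masked activity remains possible, but that would not remove the reason to pursue NS2A.

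Normalisation is the other place where an error might fail to cancel. If NS2A stressed cells or reduced plasmid expression generally, luciferase and β-galactosidase should both fall, although MDA5 could fall too and lower the ratio. A general effect large enough to explain a 75% reduction should usually be visible in the raw β-galactosidase values or the no-MDA5 wells. An MDA5 blot of the same lysates would check this directly.

The outcome is best read at face value: NS2A suppresses MDA5-driven NF-κB reporter activity by about 75% in this system, while this NS4A construct has little effect. NS2A is the sensible choice. Follow-up can include an untagged version with its native upstream leader, endogenous target transcripts, and activation by MAVS or IKKβ to locate the block. The tag is no reason to delay that work, although the result does not establish that NS4A is inactive during infection.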